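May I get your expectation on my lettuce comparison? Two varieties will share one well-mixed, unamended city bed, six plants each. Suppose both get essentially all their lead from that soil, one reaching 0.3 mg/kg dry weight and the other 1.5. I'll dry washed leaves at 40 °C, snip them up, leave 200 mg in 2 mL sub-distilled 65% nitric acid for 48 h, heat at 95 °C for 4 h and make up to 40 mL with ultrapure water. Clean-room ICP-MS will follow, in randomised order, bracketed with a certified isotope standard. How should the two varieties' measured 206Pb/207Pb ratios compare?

The 206Pb/207Pb ratio reflects the source of the lead. Uptake and transport within a plant fractionate such heavy isotopes negligibly at ordinary ICP-MS precision, so accumulating five times more lead from the same soil should not change it.

The main possible distortion is the procedural blank, which weighs more heavily on the low-lead variety. The 200 mg portions contain 60 and 300 ng of lead, giving 1.5 and 7.5 µg/L in 40 mL, both readily measurable. If contaminant lead differed in ratio by an illustrative 0.05, shifting the lower sample by 0.005 would require about 7 ng. With sub-distilled acid, clean vessels and clean-room measurement, a rough expectation is 1 ng or less. That would shift the ratio by less than 0.001, within typical quadrupole precision, and a digestion blank would confirm the margin.

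Incomplete digestion is another possibility, since nitric acid at 95 °C may leave some residue. It nevertheless extracts leaf lead efficiently and does not select between isotopes. Any resistant soil particles should be scarce after washing and come from the same bed, so they are unlikely to separate the varieties.

The two varieties should therefore give the same 206Pb/207Pb ratio within measurement uncertainty, roughly a few tenths of a percent on a quadrupole instrument. Both will reflect the bed's plant-available lead, with perhaps slightly more scatter in the 0.3 mg/kg variety.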